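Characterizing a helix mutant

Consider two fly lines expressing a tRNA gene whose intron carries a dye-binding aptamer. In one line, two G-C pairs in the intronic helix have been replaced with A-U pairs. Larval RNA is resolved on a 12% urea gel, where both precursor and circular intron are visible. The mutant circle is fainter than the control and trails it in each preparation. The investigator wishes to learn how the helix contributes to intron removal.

The trailing band does not establish that the circle is longer. Sizing by electrophoresis assumes that molecules are comparably unfolded, whereas a small RNA ring may keep some structure in urea. Intronic substitutions become part of that ring and can slow it reproducibly while its junction stays the same. Moreover, the endonuclease is thought to locate its sites mainly by measuring from the tRNA body, so a helix change can lower yield without relocating a cut.

To locate the cuts, make cDNA from both lines, amplify across the junction with primers pointing away from each other, and sequence several clones. Align the reads to each line's precursor. Retained exon bases or absent intron bases reveal new boundaries. Matching junctions argue against them, even where a circle forms two bands.

Without these sequences, describe the shift as unexplained and make no suggestion of aberrant cleavage. Conformation and base modification are the first possibilities to consider, although neither has been demonstrated. How often such shifts occur is unknown, so every shifted mutant needs its own sequencing.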